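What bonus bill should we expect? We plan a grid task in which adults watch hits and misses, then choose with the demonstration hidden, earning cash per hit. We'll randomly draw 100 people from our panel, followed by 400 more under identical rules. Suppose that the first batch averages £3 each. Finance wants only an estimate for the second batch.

You might worry that early volunteers are keener, but both batches are drawn at random.

Your average does mix people who may play very differently, which can make a minority's large losses look like everyone's small ones. Hiding a demonstration can lead some adults to copy it exactly, misses included, so anyone measuring forgetting should classify strategies first.

That error arises only when you use the mean to explain behaviour. You may well have copiers, but their earnings are already in your £3, and you expect the same proportion next time. A lost hit costs the same whatever its cause. Multiply by 400 and expect about £1,200, with the usual allowance for sampling error.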